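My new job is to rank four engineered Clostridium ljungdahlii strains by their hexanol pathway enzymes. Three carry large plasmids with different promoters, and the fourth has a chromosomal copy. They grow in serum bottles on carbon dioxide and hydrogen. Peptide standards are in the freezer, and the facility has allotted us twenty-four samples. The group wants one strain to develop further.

Timing matters most here. Mid-exponential samples would be tidy, but strains that match early can diverge by stationary phase, and plasmid expression can fade despite selection. I need to see that divergence.

First I'll run a pilot, following optical density, pH and products for each strain. I can't borrow a plateau density from fermenter runs, because bottles level off elsewhere.

Four strains in triplicate leave room for two harvests. The essential one comes as each strain enters stationary phase, before density falls. I'll replenish gas so that starvation doesn't set the timing. The other comes in early exponential phase, and I'll drop it if our allotment shrinks.

Antibiotic exposure and pH regime must match, since either can shift the comparison. I need to check that the integrated strain has the necessary resistance.

I'll take 15–50 mL per culture, using more when it is thin, then chill it and spin at 4,000 × g for 10 minutes at 4 °C. Pellets go to −80 °C, and I'll save supernatants for product analysis.

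Each enzyme gets quantified against the standards in nanograms per microgram of soluble protein. I'll sum by operon as well as overall, because a healthy total can conceal a weak operon. A native carbon-fixation enzyme will be my benchmark, though it may change too.

Then I'll divide late abundance by early abundance to get retention. A value clearly below one means fading, which a late sample alone couldn't distinguish from expression that was always weak. Wherever expression is low, I'll test for plasmid loss and deletions.

The evidence behind this timing is slim and correlative, and using it to rank plasmids in bottles is an extrapolation. If final titers disagree with my ranking, I'll follow the titers. If we later integrate a winning plasmid's pathway, I'll repeat the comparison.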